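Driving a step harder can eventually yield less of what I want from it. I met this today while reading about subtractive hybridization, which enriches the sequences that one sample has more of. Extending the first annealing improves selection but exhausts the single strands that must pair in the second, until no library forms. The options are to shorten it, or to restart annealing with extra polyethylene glycol.

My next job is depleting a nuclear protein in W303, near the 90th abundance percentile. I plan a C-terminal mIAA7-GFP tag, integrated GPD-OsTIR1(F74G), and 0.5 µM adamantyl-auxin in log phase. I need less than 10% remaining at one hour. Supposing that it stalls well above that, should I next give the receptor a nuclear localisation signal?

GPD, the very strong TDH3 promoter, is my overlong annealing, and concentrating its product in the nucleus would be a further push in the same direction. I might make things worse and abandon a usable degron. Nothing here suggests exhausted material, though. The unproven explanation is that excess receptor holds target and ligase apart, so I have no equivalent of the polyethylene glycol rescue.

I should back off first. GPD can leave more target than ADH1 and cause more basal loss, while ADH1 can give about 90% depletion in 30 minutes and over 95% in 60 for proteins of roughly this abundance. I'll test ADH1 and weak RNR1 over two hours, with a receptor-free tagged control, before adding any localisation signal.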